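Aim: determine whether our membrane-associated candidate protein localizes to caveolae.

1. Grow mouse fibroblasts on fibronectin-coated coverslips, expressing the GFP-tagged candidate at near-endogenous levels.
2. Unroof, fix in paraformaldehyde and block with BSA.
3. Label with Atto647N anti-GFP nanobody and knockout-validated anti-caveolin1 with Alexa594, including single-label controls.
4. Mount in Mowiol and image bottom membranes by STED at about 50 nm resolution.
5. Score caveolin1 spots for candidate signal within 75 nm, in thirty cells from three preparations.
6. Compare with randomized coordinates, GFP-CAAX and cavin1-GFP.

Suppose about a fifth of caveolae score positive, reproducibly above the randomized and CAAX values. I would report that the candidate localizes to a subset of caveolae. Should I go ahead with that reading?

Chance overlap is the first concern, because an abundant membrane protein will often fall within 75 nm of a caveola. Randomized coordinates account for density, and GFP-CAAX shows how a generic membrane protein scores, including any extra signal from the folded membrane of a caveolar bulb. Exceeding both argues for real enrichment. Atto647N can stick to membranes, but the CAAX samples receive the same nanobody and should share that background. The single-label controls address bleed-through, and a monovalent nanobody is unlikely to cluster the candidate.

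Enrichment within 75 nm still does not say which structure carries the candidate. The reading assumes that nothing else is regularly positioned beside caveolae, and neither negative control tests that. The relevant fact comes from a small amount of experimental data rather than deduction: clathrin-coated structures often border caveolae. At 50 nm resolution, a protein on their rims can appear to occupy a minority of caveolin1 spots, reproducibly and above chance. How often this misleads is uncertain, but a score of one fifth is low enough to be explained this way.

Withhold the conclusion for now. Co-label clathrin in the same membranes, and compare occupancy for caveolae near to and far from it, using roughly 100 to 150 nm from the clathrin edge as a starting boundary. Report a caveolar subset only if the signal follows caveolin1 and remains above the controls away from clathrin.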